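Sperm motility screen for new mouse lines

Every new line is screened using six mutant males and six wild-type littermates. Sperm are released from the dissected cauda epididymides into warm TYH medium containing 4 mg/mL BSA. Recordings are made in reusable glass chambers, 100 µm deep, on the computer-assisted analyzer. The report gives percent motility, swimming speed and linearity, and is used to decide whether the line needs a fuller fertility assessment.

Use the glass chambers without a coating. A specially prepared surface is needed for ejaculated mouse sperm, which tend to adhere to glass by the head even in BSA and can be tracked as poor swimmers. This screen uses epididymal sperm in albumin, of which only a small minority adhere, so the standard procedure applies.

1. Equilibrate the medium and bring the chambers and stage to 37°C. Swimming speed responds to both pH and temperature.
2. Allow ten minutes for sperm to disperse, then remove the tissue. A constant release time makes samples comparable, and removing tissue limits debris.
3. Dilute in the same BSA-containing medium until individual cells are well separated. Albumin keeps these sperm off the glass, and low density prevents the analyzer from confusing neighboring paths.
4. Load a clean chamber gently with a wide-bore tip and let the fluid settle. Rough handling damages mouse sperm, and drift adds false movement.
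5. Record at least 200 motile cells across several fields at a set time after release. Keep the frame rate constant, because curvilinear velocity depends on it.
6. Replay a field with the tracks overlaid. This routine check confirms that the analyzer is following swimming sperm correctly.
7. Calculate percent motility as motile cells divided by all cells, multiplied by 100. For each motile track, divide straight-line velocity by curvilinear velocity to obtain linearity, which shows how direct the path is.
8. Summarize each male separately and compare genotypes using those summaries. Cells from one animal are not independent replicates.
9. Enter the sperm source, medium, chamber depth and analyzer settings in the report, so that later screens can be run under matching conditions.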